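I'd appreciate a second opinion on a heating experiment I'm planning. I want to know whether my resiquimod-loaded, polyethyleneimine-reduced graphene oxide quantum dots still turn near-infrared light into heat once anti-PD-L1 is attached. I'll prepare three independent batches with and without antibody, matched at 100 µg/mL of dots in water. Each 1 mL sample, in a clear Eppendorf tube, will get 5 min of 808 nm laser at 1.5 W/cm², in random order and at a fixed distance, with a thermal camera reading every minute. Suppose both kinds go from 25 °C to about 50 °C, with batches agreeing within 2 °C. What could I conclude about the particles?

If this experiment gave a wrong answer despite agreeing batches, the obvious suspect would be heating shared by every sample, namely absorption by the water or tube. Warming 1 mL by 25 °C takes about 105 J before any losses. Water absorbs only about 2% of 808 nm light per centimetre, so a beam of roughly 1 cm², delivering 450 J in five minutes, would deposit about 9 J. That gives around 2 °C, and clear polypropylene adds little. Background absorption would have to be more than ten times greater to explain the result. A water-only tube would quantify this small contribution.

A subtler error would be to read equal temperatures as identical efficiency. Heating depends on both the light absorbed and the fraction converted, and a strongly absorbing suspension responds only weakly to changes in absorbance. A modest difference could therefore be hidden, but a major loss of function would be unlikely to leave the heating curves matched. Comparing efficiencies would require absorbance at 808 nm and cooling curves.

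The supposed result would show that the dots still convert near-infrared light into heat after anti-PD-L1 attachment, with no appreciable loss of heating at the roughly 2 °C resolution of the experiment. Nearly all of the 25 °C rise can be credited to the particles. This conclusion applies at 100 µg/mL in water and 1.5 W/cm², while antibody binding after heating and performance in tissue remain separate questions.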